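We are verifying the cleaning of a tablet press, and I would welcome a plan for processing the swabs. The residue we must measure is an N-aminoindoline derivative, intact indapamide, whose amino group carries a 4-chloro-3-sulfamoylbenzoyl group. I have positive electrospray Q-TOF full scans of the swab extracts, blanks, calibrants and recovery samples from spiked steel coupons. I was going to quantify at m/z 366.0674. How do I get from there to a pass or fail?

Go ahead with 366.0674, the ordinary [M+H]⁺ ion. Free N-aminoindolines can oxidise so readily that most of their signal appears two hydrogens lighter. In your analyte that amino group is acylated, and indapamide is measured normally as the protonated molecule.

Extract a window of about ±0.003 Da, adjusted to your instrument's mass accuracy, and match the peak to the retention time of the calibrants. Make sure that blank swabs show no interference and that nothing carries over after the highest standard.

Fit the calibration curve and read off the concentration of each extract. Multiply by the extraction volume to obtain the mass on the swab, divide by the fractional recovery from your coupons, and divide again by the area swabbed. This gives the residue per unit area.

Compare each location with your predefined cleaning limit, having confirmed that your quantification limit, expressed in the same units, lies below it. Report swabs without a peak as below the detection limit. The press passes if every location meets the limit and your controls are acceptable.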